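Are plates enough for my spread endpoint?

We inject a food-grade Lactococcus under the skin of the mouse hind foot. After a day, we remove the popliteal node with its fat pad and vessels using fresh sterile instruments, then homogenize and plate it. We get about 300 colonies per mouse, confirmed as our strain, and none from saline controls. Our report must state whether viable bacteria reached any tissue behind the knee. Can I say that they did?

Yes. Node cultures mislead when they are used to claim entry into lymphoid tissue, because bacteria on the capsule or in attached vessels also form colonies. That claim would need compartment counts on whole stained sections as well.

Your endpoint covers any tissue behind the knee, so a bacterium in the fat, in a vessel or on the capsule counts just as much as one deep in the node. Report colonies per sample for each mouse with your controls, and state that viable bacteria were present in the node or surrounding tissue at one day.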